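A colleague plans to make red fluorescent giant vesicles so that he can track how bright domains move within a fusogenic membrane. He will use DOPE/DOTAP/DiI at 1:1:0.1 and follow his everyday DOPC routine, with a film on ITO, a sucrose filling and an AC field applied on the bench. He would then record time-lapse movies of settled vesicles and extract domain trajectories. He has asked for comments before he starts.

The main change I recommend is to start cold. In the closely related mixture with head-labeled TopFluor-DOPE, uncooled electroformation gives no usable GUVs, even with plasma cleaning and a stronger, faster field, while swelling near 3 °C succeeds. The DiI version also forms GUVs. Whether it strictly needs cooling has not been established, but cold swelling is the sensible default, and success with DOPC is a poor guide to these lipids.

I would revise his plan as follows.

1. Treat the ITO slides with nitrogen plasma, and spread 15 µL of the lipid mixture at about 1 mg/mL.
2. Remove the solvent with 15 minutes under vacuum.
3. Build the chamber around a 1 mm spacer and fill it with 150 mM sucrose.
4. Cool it to 3 ± 1 °C, reading the temperature at the chamber itself, and keep it there for the whole swelling period.
5. Run the field for three hours, using a higher frequency and amplitude than in his DOPC routine.
6. Near the end, coat the imaging glass with 1 mg/mL avidin for 10 minutes.
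7. Move the vesicles into osmotically matched glucose over the coated glass, and let them settle for 30 minutes at 20 °C.
8. Record the movies at room temperature, since the finished vesicles do not have to stay cold.

With DiI he should expect round, fluid domains, which suit his tracking. He should also expect no visible thermal fluctuations of the membrane. Neither is a sign of a spoiled preparation.

The imaging and analysis can stay as planned. He should make the first batch cold, count the vesicles on the glass, and, if there are too few to film, raise the amplitude for the next cold batch.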